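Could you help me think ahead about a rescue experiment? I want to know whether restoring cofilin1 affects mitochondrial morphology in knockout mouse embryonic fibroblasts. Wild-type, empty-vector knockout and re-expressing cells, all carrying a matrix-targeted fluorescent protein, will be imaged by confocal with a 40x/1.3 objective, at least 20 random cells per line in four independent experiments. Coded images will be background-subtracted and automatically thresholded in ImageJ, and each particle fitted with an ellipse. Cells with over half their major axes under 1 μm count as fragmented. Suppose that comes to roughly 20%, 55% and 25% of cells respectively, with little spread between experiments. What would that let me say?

The signal begins as fluorescent protein imported into the mitochondrial matrix, passes through the optics and a threshold to become particles, and ends as one classification per cell. Information could be lost at each step.

At the imaging and thresholding steps, dim stretches of a tubule can disappear, and tubules leaving the focal plane can look like short pieces. Conversely, crowded fragments can merge. A 1.3 aperture resolves roughly 0.25 μm laterally, so with adequate pixel sampling, submicrometre particles are readily distinguished from tubules several micrometres long. To create the result, segmentation errors would have to shift about a third of the knockout cells across the boundary and then largely vanish on re-expression. That would require a large, cofilin1-dependent difference in brightness or cell thickness. With a shared reporter and automatic thresholding this is unlikely, and it would be evident on overlaying masks on the images.

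At the counting step, actual lengths are discarded. A long network counts as one particle, as does a tiny fragment, and a cell with 51% short particles is classed differently from one with 49%. The cut-offs could thus exaggerate a small shift if most cells sat near the boundary. However, the same rule applies to all lines, and breaking tubules into short pieces moves the score in the expected direction. Different cut-offs would change the percentages, but would be unlikely to erase a reproducible 35-point difference and its reversal. The existing measurements can also supply the full length distributions.

The result would support the conclusion that cofilin1 loss shifts mitochondria towards a fragmented morphology and that restoring cofilin1 largely reverses this. Rescue removes about 30 of the 35 excess percentage points, or roughly 85%, arguing strongly against an unrelated peculiarity of the knockout line. It would not establish that rescue is complete, or whether the shape change arises from more fission or less fusion.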